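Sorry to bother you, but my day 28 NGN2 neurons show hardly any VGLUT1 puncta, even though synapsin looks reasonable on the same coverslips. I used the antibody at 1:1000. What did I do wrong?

You probably did nothing wrong. At day 28, NGN2 neurons commonly express mainly VGLUT2, with VGLUT1 low or appearing later. Synapsin shows up early and labels vesicle clusters regardless of transmitter, so your result is quite plausible for healthy cultures.

These are the possibilities, in the order I would consider them:

1. There is little VGLUT1 to detect yet. Stain for VGLUT2 instead. If you specifically need VGLUT1, try six to eight weeks of culture with astrocytes, which promote synaptic maturation.
2. The antibody is too dilute or works poorly on human cells. A 1:1000 dilution is reasonable for many VGLUT1 antibodies, but recommendations often come from rodent tissue, where the protein is abundant. Confirm human reactivity and compare 1:250, 1:500 and 1:1000 overnight at 4°C. Check the secondary too, since many VGLUT1 primaries are raised in guinea pig.
3. The preparation or imaging is losing a weak signal. Fix in 4% PFA for 10 to 15 minutes, permeabilise with 0.1 to 0.2% Triton for 10 minutes, and block in 5% serum. Take short confocal stacks with a 60x or 63x oil objective, with VGLUT1 in your best channel.

The quickest way to separate these is one staining run. Label a sister coverslip for VGLUT2, synapsin and MAP2, and run your VGLUT1 antibody on mature rodent cortical neurons or a brain section alongside. If the control is bright and your synapsin puncta contain VGLUT2, you have ordinary glutamatergic NGN2 neurons and can carry on. A blank control points to the antibody or secondary.

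If neither transporter shows up, run qPCR for SLC17A7 (VGLUT1) and SLC17A6 (VGLUT2), with human brain RNA as a positive control, before buying more antibodies. Plentiful transcript would send you back to the staining, while very little of either suggests a problem with maturity or identity. Next time, plate a few extra coverslips to fix at weeks six and eight, so a later look won't cost another differentiation.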